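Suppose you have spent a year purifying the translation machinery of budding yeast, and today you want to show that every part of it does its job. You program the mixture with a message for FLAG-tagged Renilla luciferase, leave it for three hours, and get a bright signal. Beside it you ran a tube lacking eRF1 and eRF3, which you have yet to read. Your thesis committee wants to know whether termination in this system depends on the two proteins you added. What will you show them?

Show them how long the protein is. That second tube may be nearly as bright as the first, because a ribosome left at a stop codon for hours need not stay there. With no release factor competing, it apparently accepts a mismatched aminoacyl-tRNA and carries on, and luciferase with a tail can still glow.

So begin with your message. Make sure the tag is at the N terminus, find the next in-frame stop and the transcript end, and allow 0.11 kDa per extra codon. Forty codons add about 4.4 kDa, and your gel must resolve that.

Now divide every reaction between the luminometer and an anti-FLAG blot. Include a tube without eEF2, so you know what real failure looks like. Plot activity on a linear axis, with room for two tall bars. If you care about a small gap, get the standard deviation from a pilot and run 16 × (standard deviation / difference)² independent reactions per condition. That gives about 80% power at 5% significance.

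Here is the part to remember: look for bands that move up when the factors are missing. Read the entire lane, since protein shared among several bands looks deceptively scarce. Scale up if it is faint, and remove any abundant tagged elongation factor that warps the gel. Then digest an aliquot with RNase A. A shift that survives suggests extra amino acids, while one that collapses was attached tRNA. To see that peptidyl-tRNA reliably, use a neutral-pH gel and a known stalling construct.

Your committee will ask about contamination. Brightness cannot settle that, so blot a reaction's worth of each cell-derived component for both factors, against standards down to a fiftieth of the working dose. Repeat the shift with a second protein, and call nothing factor-independent until an ordinary stop shifts in that mixture.

This picture comes from one human system, and other laboratories' results are mixed. Shorter or more accurate reactions may lose far more light, so let your own blot tell you what yeast does.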